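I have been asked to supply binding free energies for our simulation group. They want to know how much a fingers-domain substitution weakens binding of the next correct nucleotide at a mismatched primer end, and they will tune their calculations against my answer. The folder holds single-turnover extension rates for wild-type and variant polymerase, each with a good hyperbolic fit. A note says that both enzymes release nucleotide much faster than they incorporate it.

The usual route is to treat each midpoint as Kd and compute ΔΔG = RT ln(Kd,variant/Kd,wild type), but that assumes rates simply track active-site occupancy. Even with slow chemistry, a midpoint can sit roughly four- to thirteenfold above the net Kd, perhaps through activation by a second nucleotide. At room temperature that is about 0.8 to 1.5 kcal/mol, and I cannot assume it cancels between enzymes.

So I need independent affinities for both proteins. I will validate a fluorescent reporter of closure, load each enzyme with excess dideoxy-primed DNA, and titrate upward from far below its midpoint, correcting for dilution and inner-filter effects. Stopped-flow will give the ground-state constant and the closing and opening rates, and Kground/(1 + kclose/kopen) should reproduce each titration.

I will then repeat the stopped-flow work with extendable primers and fit it jointly with product formation, allowing activation only if needed. The gap is documented for just one polymerase and may partly reflect the blocked primer. The simulators will get energies from the reconciled net Kd values, with the primer specified.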